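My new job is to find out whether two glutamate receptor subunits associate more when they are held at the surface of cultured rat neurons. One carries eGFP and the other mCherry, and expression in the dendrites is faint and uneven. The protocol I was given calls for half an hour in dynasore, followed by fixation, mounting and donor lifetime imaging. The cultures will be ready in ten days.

Those faint dendrites worry me, because dynasore gives off its own light in both channels. I can't count on fixative, detergent, borohydride or rinses to clear it, and once dispersed in the mountant it can make a 2 ns donor read nearer 0.7 ns. By calculation, just 15% of photons at that short lifetime would fake 10% FRET. Treated donor-only neurons are no dependable fix, as every dendrite will have its own proportion of drug light.

So blanks come first, especially as little is known about this in neurons. I'll take bare coverslips, untransfected cultures and donor-only cultures through to mounting, with drug and with vehicle, and examine the raw images. The extra counts in treated untransfected dendrites, divided by total counts in expressing ones, give the fraction f. My predicted lifetime is then (1 − f)τcell + fτdrug.

Unless that shift is much smaller than the effect I'm after, I'll use dominant-negative dynamin. Either way, I'll confirm surface retention, excite eGFP with polarised light, and look for acceptor anisotropy falling alongside lifetime.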